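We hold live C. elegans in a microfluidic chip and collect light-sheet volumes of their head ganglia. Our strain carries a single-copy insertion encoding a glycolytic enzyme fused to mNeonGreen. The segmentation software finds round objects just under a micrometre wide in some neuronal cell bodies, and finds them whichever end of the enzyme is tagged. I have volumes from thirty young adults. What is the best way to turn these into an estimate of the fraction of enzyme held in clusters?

First find out whether the clusters depend on the fluorophore. mNeonGreen is monomeric in vitro, yet by itself it forms largely immobile foci of about this size in worm neuronal cell bodies. They are prominent with overexpression and weaker at single copy. Both of your constructs contain that tag, so their agreement cannot exclude it, and segmentation will count tag aggregates along with anything real.

1. Make a single-copy line expressing only mNeonGreen from the same promoter. Match expression, neurons, age and time in the chip.
2. Rebuild the fusion at similar expression with monomeric EYFP, confirming A206K. This tag stays diffuse on its own. Include its tag-only line, and avoid mCherry, which also aggregates.
3. Collect unsaturated volumes and compare object size and frequency using the same segmentation rules.
4. Check surviving clusters by antibody staining.

If clusters pass these checks, divide background-corrected cluster intensity by whole-cell intensity in the mEYFP fusion. Otherwise, report possible tag aggregates. Evidence for this artefact is limited to unfused tags, so your controls must decide the case for this enzyme.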